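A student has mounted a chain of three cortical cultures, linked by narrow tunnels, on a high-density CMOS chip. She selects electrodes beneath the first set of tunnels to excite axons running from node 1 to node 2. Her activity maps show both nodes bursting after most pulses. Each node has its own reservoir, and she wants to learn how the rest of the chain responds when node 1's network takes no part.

**1. What should she apply to node 1?**

She should apply 50 µM CPP plus 50 µM CNQX. These suppress glutamate-driven bursting and leave the tunnel axons excitable.

**2. Why not use tetrodotoxin with an opposing flow?**

Calculated flow may not protect tunnels packed with axons. Tetrodotoxin reaching them blocks spike generation, so she could lose most evoked responses while node 2 fires normally on its own.

**3. How can she validate this in her untested layout?**

She should repeat her baseline stimulation. Node 1 should stop bursting while node 2 keeps responding.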